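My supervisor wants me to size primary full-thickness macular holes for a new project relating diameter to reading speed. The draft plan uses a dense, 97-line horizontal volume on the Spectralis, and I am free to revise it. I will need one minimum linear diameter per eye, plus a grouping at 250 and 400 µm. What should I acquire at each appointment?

Sparse 19-line rasters run about 50 µm below radial scans on average. That isn't established for dense volumes, and closer lines should catch the center better, but they could still miss an oblique long axis. Another scan costs little, so I'll add 24 radial sections, centered by hand on the hole. I'll pick the section showing the widest hole and take its narrowest gap, parallel to the pigment epithelium and clear of any operculum. Each value gets labeled with its mode, and the radial one goes into my reading-speed analysis.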